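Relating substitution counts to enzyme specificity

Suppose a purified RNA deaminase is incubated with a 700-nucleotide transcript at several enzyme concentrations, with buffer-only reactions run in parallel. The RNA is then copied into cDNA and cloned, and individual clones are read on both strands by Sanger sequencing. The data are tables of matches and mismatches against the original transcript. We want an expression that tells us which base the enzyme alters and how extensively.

Deamination changes how a base pairs, so reverse transcription records it as a substitution at that same position. Let f(b) be the fraction of base b converted, and let e(b) be its background mismatch rate. Converted bases almost always mismatch, and the others mismatch at background, so the pooled rate is

r(b) ≈ f(b) + [1 − f(b)]e(b).

Rearranging gives

f(b) ≈ [r(b) − e(b)] / [1 − e(b)].

This requires that altering one base leave calls at other bases unchanged. That condition can fail in R9.4.1/Guppy direct RNA sequencing, where modified C may raise errors mainly at U and sites must be ranked individually against controls. Here, however, the sequenced material is cloned DNA containing ordinary bases. No modified RNA reaches the instrument, and the condition holds.

Pooling is therefore valid. For each reference base, divide all mismatches by all matches plus mismatches to obtain r(b), and obtain e(b) likewise from the buffer reactions. The base whose f(b) increases with enzyme concentration, beyond sampling noise, is the substrate.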